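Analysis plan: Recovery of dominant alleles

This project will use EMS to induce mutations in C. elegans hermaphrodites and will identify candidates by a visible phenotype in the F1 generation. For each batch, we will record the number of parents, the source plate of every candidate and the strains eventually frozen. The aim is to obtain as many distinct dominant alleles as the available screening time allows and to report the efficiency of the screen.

A guanine ethylated by EMS may pass through several replications before a mutation is fixed. With the customary late L4 or young adult parents, fixation can therefore occur in the F1 embryo, producing an animal that looks mutant but does not transmit. We will treat at L2 so that fixation can occur in the proliferating parental germline.

**Staging.** Eggs from bleached adults will hatch overnight without food. Larvae will receive EMS about 16–24 hours after feeding at 20°C, when they are roughly one-third of adult length and lack the pale vulval crescent of L4. For slow strains, a pilot plate will establish the first molt from the pause in pumping and movement. Batches at L1 to L3 will be accepted.

**Sampling.** Parents will be divided among many plates, and each plate will be examined repeatedly across the brood. Several candidates will be singled per positive plate to allow for sterility, but each plate will contribute at most one independent line. Delayed fixation should keep most sibling clusters small. Batches treated at L1 may lose about a third of their brood.

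**Classification.** Every fertile candidate will be classified by its F2. About three-quarters mutant progeny will indicate a heterozygote, exclusively mutant progeny a presumed homozygote, and no mutant progeny a probable mosaic.

**Outcomes.** The transmitting fraction is the number of candidates with mutant F2 divided by the number of fertile candidates. A low value will prompt earlier treatment. Efficiency is the number of independent heritable lines divided by the number of treated parents. Raw F1 counts will not be used to rank stages, because they include siblings and animals that transmit nothing.

**Limits.** Support for this design is narrow, and mosaicism is inferred from failed transmission. The disadvantage of adults is clear, that of L4s is less certain, and the preference among younger stages is tentative. Both outcomes will be reported by stage to check our choice.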